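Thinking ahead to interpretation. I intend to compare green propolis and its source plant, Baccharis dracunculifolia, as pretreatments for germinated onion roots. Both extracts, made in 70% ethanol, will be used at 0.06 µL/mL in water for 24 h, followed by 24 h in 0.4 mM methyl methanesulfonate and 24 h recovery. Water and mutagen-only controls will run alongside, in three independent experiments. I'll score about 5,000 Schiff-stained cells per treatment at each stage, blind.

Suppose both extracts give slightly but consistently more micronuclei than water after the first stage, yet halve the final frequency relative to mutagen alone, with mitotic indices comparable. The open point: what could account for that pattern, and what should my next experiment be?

Let's put the amounts side by side. Our dilution leaves about 0.004% ethanol, or 0.7 mM, far below the tenths of a percent or more where we would worry about root damage. It is an unlikely cause of either effect.

Could the extracts simply consume the mutagen? Assuming roughly 10 to 100 mg/mL of solids, we supply 0.6 to 6 µg/mL, or at most about 20 µM phenolics, against 400 µM methyl methanesulfonate. We also remove the extract first, so direct scavenging falls well short.

Micronuclei require division, so arrest could imitate protection. However, comparable mitotic indices argue against a halving of division, and 48 hours of exposure and recovery allows roughly two to three cycles.

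Our best reading is that both extracts are mildly genotoxic yet protective, probably because slight stress induces repair or glutathione defences. Shared plant compounds could explain their similarity, although different constituents might cause damage and protection.

Next, we should run an extract dose series with a matched vehicle, varying the gap before challenge and sampling several recovery times. An adaptive response should need time to develop, survive washing and lower micronuclei throughout recovery. Testing a shared constituent such as artepillin C would then address what triggers it.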